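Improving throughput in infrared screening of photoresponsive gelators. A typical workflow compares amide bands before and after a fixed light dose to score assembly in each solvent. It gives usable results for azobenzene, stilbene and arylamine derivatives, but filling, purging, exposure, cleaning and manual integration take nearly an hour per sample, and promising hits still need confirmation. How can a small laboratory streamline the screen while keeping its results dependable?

I'd put a parallel vial screen in front of the infrared and take spectra only of samples that respond. Prepare 0.2 to 0.5 mL at about 1 wt% in capped vials, dissolve warm and cool for a fixed time. Illuminate a rack under a fan-cooled LED array beside foil-wrapped duplicates, then invert and photograph them. Match the wavelength to each chromophore family and check the irradiance at every position.

For the infrared stage, keep the instrument continuously purged and alternate two cells, each with its own solvent reference, so that one is cleaned while the other runs. Sixteen scans at 4 cm⁻¹ are usually enough. Group samples by solvent and expose the next cell outside while measuring the first. Azobenzenes that relax quickly still need illumination in place. For stiff, concentrated gels in less volatile solvents, covered ATR is quicker to load and clean, while transmission remains better for dilute solutions.

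Automate the integration straight away, since it costs little and removes operator variation. Use fixed baselines and limits for each family and solvent, score the change in bonded to free amide ratio, and flag any run where a reference band, such as alkyl C–H where the solvent allows, moves by more than about 5%. That catches leaks, bubbles and evaporation.

Include a blank, a known responder and a dark control in each batch, and set the hit threshold at about three standard deviations of replicate controls. Also send roughly one in ten visual negatives through the infrared, because assembly can occur without gelation. If many prove positive, replace the inversion test with a quick spectrum.

Reserve the full hour for hits, using three fresh preparations, a time course and rheology or microscopy. Add UV-visible or NMR checks, particularly for stilbenes, which can cyclise or dimerise, and arylamines in chlorinated solvents, which can oxidise. Either reaction can change the amide bands without the assembly you're looking for. For triarylamine amides, have the script flag oxidation bands near 3200 and 1566 cm⁻¹ (check the positions for your compounds) and keep them out of the bonded integrals. Treat flagged scores as upper bounds, since a few percent of radical cations can alter the spectra of several times as many molecules.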